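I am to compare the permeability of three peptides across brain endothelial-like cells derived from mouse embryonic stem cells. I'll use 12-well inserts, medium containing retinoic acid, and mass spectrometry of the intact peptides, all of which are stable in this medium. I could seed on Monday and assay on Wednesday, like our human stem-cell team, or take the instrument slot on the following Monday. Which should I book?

Peptide breakdown in the medium would be the usual concern, but these three are stable in it.

What bothers me is that Wednesday rests on experience with somebody else's cells. A slower culture, inspected on a quicker one's schedule, looks just like a failed one. I remember that morpholinos, which alter RNA splicing, can seem ineffective in retinal organoids when checked as promptly as in monolayers, possibly because they penetrate slowly. My equivalent would be a barrier that hasn't closed yet. All three permeabilities would be inflated, and I might call the peptides indistinguishable.

These mouse cells do need about a week, though the reason isn't known, so I'll book the following Monday. I'll coat with collagen IV/fibronectin, which more than doubles resistance compared with laminin-511, and arrange daily feeding with retinoic acid, weekend included. Around 140 Ω·cm² on Thursday won't be grounds for discarding anything. I should see 350–400 by day 7, and I'll confirm that resistance has plateaued before adding the peptides.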